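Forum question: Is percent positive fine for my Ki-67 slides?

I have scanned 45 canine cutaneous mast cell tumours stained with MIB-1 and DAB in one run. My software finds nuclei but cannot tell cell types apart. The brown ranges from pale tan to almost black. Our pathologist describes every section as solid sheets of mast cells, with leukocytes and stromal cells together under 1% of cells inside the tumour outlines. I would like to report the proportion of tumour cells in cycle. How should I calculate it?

Best answer: A hasty score that threw out the tan nuclei as background would underestimate proliferation. Ki-67 staining varies through the cell cycle, and paler tumour nuclei belong in your count. Ordinary percent positive is right for these slides.

Pale staining causes trouble when a tumour contains many eosinophils or neutrophils. These often pick up weak, nonspecific DAB, and reactive stromal cells can label too. If such cells score positive more often than the slowly dividing mast cells, the index rises. In that setting, counting only strongly stained nuclei per mm² appears to reduce the bias.

Your pathologist, however, puts leukocytes and stroma together below 1%. Even if every one of those cells stained, they would add less than one percentage point. You can proceed as usual.

1. Check that each outline covers the whole tumour and leaves out ulceration, adnexa, large vessels and folds.
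2. Run nuclear detection, and confirm that touching nuclei are separated and that blue nuclei are found as reliably as brown ones.
3. Measure mean DAB in the centre of each nucleus, which limits signal from the surroundings.
4. Set one positivity threshold just above background, using your controls and clearly unlabelled tumour nuclei. Keep it fixed for the run.
5. Calculate the index as 100 × positive nuclei / all detected nuclei, including pale and dark positives alike.
6. Look over the detection overlays, and count a few fields by hand in tumours with low, middle and high scores.
7. Report the index with the threshold, the number of nuclei counted and the pathologist's description of the cell population.

State that yours is a whole-section score. Prognostic cutoffs from manual hotspot counts do not apply to it, because hotspots are deliberately chosen from the most active parts of a tumour.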